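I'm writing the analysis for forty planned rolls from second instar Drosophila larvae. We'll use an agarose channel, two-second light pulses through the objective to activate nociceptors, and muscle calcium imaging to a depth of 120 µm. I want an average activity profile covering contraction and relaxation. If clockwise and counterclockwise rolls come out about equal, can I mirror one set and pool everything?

Your camera samples only the side from which the stimulus comes. When behaviour is oriented by its trigger, such a sample can be lopsided, and averaging preserves the imbalance.

Larvae roll toward nociceptive input, and your light probably acts most strongly on the near side. Expect around 32 rolls showing muscles contracting into the bend and only eight showing relaxation, even with directions balanced. A pooled profile would mainly describe contraction while claiming to describe the cycle.

Because this trigger apparently favours one phase, give phase its own column and average the two views separately. Align each roll as (t − t0)/T, where t0 is when a middle segment's ventral midline is centred and T is the time until it returns. Take onsets only from contracting views. To fill out the relaxing set, budget six rolls for each, or add a separate series activating the Goro command neurons, which provides both views.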